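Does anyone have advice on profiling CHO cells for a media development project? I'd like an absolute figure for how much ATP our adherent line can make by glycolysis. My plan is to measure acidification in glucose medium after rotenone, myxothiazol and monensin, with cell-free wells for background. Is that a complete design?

Add cells given only 2 mM glutamine, otherwise handled identically. Empty wells miss acid that cells release without sugar. In MCF7, this can amount to about a sixth of the glucose capacity after those drugs. For CHO, you need to measure it.

If attached sugar-free cells match background after monensin and glucose wells respond, carry on normally. If they're clearly above it, quote capacity with and without their value, because subtracting it isn't a proven fix. Since you need an absolute figure, then compare post-drug lactate and proton output under both fuels, and leave out any clear acid surplus.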